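Dear colleague,

Read "years at room temperature" on a jar of spiders in 95% ethanol, and you might write off their RNA. Yet such specimens can supply thousands of coding sequences. Dehydration probably slows decay, and overlapping scraps suffice for assembly. A measurement can ask very little of a battered sample.

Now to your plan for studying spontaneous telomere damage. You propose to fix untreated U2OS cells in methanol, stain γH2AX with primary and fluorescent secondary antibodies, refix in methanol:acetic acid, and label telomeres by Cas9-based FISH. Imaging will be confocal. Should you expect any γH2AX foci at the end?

Here too, rough treatment precedes a readout that needs only a remnant. Your acid bath is the long storage, and your attached antibodies the usable scraps. Expecting blank nuclei could make you abandon a workable experiment.

Sparse foci nearly disappear if the acid comes before antibodies, but completed staining can endure it without crosslinker. Expect roughly normal counts, perhaps with reduced contrast and measured overlap. Other labs have had uneven success, and faint foci are the hardest test. Finish the secondary incubation before giving 20 minutes of 1:1 fixative at −20°C, then check post-FISH counts against methanol-only coverslips, in both untreated cells and cells given 1 μM etoposide.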